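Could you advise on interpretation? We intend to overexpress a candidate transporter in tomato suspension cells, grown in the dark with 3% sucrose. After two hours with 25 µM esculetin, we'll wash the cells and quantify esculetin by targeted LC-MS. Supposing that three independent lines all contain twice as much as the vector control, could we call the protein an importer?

Your method watches a single molecular species while the cells have two hours to turn it into others. With any detector that narrow, a change of form is easily mistaken for a change in amount. On blots, for instance, one oxidised form of the enzyme PTEN seems to disappear, probably because the antibody can no longer reach its site.

Your equivalent would be esculetin glycosides, whose masses you aren't monitoring. Tobacco cells store the related coumarin fraxetin mainly as glycosides, and an exporter can deplete that stock while the free compound actually climbs. I can't say that tomato does likewise, but your doubling would be compatible with either direction.

Look for derivatives in full scans of fed and unfed controls. Unless they're negligible, assign direction from parent plus conjugates in both cells and medium. Freeze both straight after filtering, calibrate with a glycoside standard, and confirm that each line returns a similar proportion of the dose. Claim net import only if the overexpressers hold a greater share of the recovered moles and leave less in the medium.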